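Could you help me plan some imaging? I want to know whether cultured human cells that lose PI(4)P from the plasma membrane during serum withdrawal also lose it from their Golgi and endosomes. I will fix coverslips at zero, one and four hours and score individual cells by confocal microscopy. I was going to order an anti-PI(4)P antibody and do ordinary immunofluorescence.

Use purified, dye-labelled SNAP-P4C instead. Antibodies show the plasma membrane in saponin and the Golgi in digitonin, so you could never pair those readings within a cell.

Follow the entire recipe, since the probe and antibody patterns come from separate experiments and the conditions may contribute to the wider coverage.

Add 37°C PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde, and leave for 20 minutes at room temperature. Rinse twice and quench for 20 minutes in PBS with 50 mM ammonium chloride. On ice, wash with cold buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2), then stain for 45–60 minutes in buffer with 5% BSA, 0.5% saponin and 500 nM probe. After three cold washes, post-fix in 2% paraformaldehyde in PBS for 10 minutes on ice and 10 at room temperature. Quench, rinse and mount.

This shows all three pools in HeLa cells, so confirm each in your line during setup. Then image them together and follow each pool against its own starting level.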